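One band on a pulsed-field gel invites the conclusion that a bacterium carries one large plasmid. Yet a circular plasmid, trapped in the well until a nuclease opens it, can then land on a linear plasmid of similar size. Two are counted as one.

Likewise, a six-subunit protein can leave a sizing column where four subunits should, apparently confirming a four-subunit crystal structure. Shape and dissociation affect elution as well as mass. In both cases, position is mistaken for identity.

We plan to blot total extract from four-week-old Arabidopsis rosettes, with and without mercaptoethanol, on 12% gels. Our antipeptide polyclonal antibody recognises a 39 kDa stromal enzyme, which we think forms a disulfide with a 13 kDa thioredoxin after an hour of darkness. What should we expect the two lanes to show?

The complex would be identified only by how far it travels. When several species can reach one position, the expected one tends to get credit for them all.

| Case | Expected | Also found there |
|---|---|---|
| Plasmid gel | Linear plasmid | Opened circle |
| Column | Four subunits | Six subunits |
| Leaf blot | 52 kDa complex | Rubisco large subunit (RbcL), 50–55 kDa |

Expect the monomer in both lanes, and possibly a band near 52 kDa in the unreduced lane alone, even if no complex exists. Omitting reductant can increase nonspecific antibody signal at the abundant RbcL. The parallels cannot predict this, the evidence is limited, and the reason is unknown.

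Suspect RbcL first, however clean the reduced lane looks. Stain the membrane for total protein and overlay the antibody image, treating a match in position and shape as provisional background. Check whether the monomer weakens as the band appears. Then run unreduced extract from a knockout of the enzyme: a real complex should vanish, whereas a band that persists is off-target.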